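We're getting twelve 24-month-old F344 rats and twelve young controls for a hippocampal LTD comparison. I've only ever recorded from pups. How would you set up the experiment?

I'd compare CA1 field recordings against 4 to 6-month-old adults, inducing five to seven hours after dissection. LTD can take hours to emerge, longer in aged slices, so even time-matched early recordings can show a deficit that later fades.

1. Practise on spare adults, since older tissue is less forgiving. Cut 400 µm dorsal slices in ice-cold sucrose solution and hold in ACSF at 28 to 30 °C.
2. Record at 25 to 28 °C in 2.5 mM calcium and 1.3 mM magnesium. Fix this ratio, because it affects the age difference. Timing may vary between labs, so pilot whether both ages have plateaued.
3. Take a 20-minute baseline at half-maximal slope, give 900 pulses at 1 Hz, and measure at 50 to 60 minutes alongside a control pathway.
4. Alternate ages daily, balance induction times, average two slices per rat, and analyse blind with rats as n. Report a three-to-five-hour slice separately, since waiting could mask a real deficit.

Request two spare aged rats, as leukaemia and pituitary tumours are common.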